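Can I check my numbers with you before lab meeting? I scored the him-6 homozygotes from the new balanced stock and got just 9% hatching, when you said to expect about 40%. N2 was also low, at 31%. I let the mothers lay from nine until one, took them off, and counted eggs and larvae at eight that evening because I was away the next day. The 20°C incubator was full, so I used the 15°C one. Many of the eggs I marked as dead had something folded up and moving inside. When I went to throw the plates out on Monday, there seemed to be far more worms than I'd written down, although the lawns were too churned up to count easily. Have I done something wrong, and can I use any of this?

You counted too early, and there's no reason yet to think the stock is faulty. Your eggs were only 7 to 11 hours old, and at 15°C they need the better part of a day to hatch. The folded, moving things were live embryos, and the low N2 figure and Monday's extra worms fit the same explanation. The 40% I gave you applies once hatching has finished.

Unfortunately, you can't use these percentages or correct them against N2, because the strains may develop at different rates. Your egg totals still give a rough laying rate. At lab meeting, I'd say that the assay was scored before hatching was complete and is being repeated.

Next time, single out about ten homozygous L4s and ten N2, and let them lay the following day on small, thin lawns at 20°C. Remove the mothers and count the eggs straight away. Count unhatched eggs at least 24 hours later, leaving out unfertilised oocytes, then count the worms a day or two afterwards as a cross-check. If you have to use 15°C, wait 48 hours, which also suits a day away.

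N2 should reach about 98% or better. Put a thermometer in that incubator too, as even 31% is more hatching than I'd expect so soon at 15°C.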